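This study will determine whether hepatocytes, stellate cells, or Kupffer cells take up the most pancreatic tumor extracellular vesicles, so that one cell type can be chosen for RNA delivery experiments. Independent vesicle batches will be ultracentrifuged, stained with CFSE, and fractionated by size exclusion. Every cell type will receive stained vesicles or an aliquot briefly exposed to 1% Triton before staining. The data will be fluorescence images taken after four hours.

The ranking will be attributed to vesicles only after the detergent arm is verified. That arm will not be subtracted as background, since resistant vesicles or labeled aggregates can keep it near untreated levels. A cell type could otherwise rank first by ingesting aggregates.

Paired eluates will undergo particle counting, fluorimetry, and electron microscopy. Persistent bilayers will prompt longer lysis in more detergent, while fluorescent particles without bilayers will prompt gradient purification. These remedies are unproven, so the measurements will be repeated afterward.

Doses will be equal eluate volumes from equal starting material, with dilutions confirming sensitivity. Buffer, dye-only, and processed unconditioned-medium wells will set the threshold for fluorescent area, although they cannot exclude tumor-derived aggregates. Large autofluorescent debris will be masked.

For each cell type, we will estimate 100 × (treated − dye-only) / (untreated − dye-only) and its confidence interval across batches. Low values will support ranking detergent-sensitive signal. High or imprecise values will restrict the ranking to cell-associated CFSE-labeled material and defer the choice of recipient.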